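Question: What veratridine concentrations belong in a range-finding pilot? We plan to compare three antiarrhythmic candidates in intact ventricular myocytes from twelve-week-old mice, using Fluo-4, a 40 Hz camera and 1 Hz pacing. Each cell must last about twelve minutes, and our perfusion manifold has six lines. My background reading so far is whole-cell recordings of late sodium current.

Best answer: Your reading comes from experiments that deliberately break the link between a perturbation and its aftermath. Yours leaves that link intact. When each round starts from where the previous one ended, weak perturbations get amplified, and the entire useful range may lie below the lowest dose you would think of testing.

For veratridine, the probable route is that a few channels fail to close, sodium climbs over many beats, and sodium/calcium exchange shifts toward retaining calcium. Whole-cell clamp interrupts this by fixing voltage and dialyzing the cell. A pilot of 1, 3 and 10 µmol/L could thus kill cells at every step and persuade you that the assay is unworkable.

Build the pilot around 20 nmol/L, perhaps with 10, 20 and 30 nmol/L. Paced adult mouse myocytes can develop unpaced transients within minutes at about that level, two or more orders of magnitude under clamp doses, and higher doses cause irreversible overload. The limits of the window aren't well mapped. Give each concentration over two minutes, then count off-stimulus peaks in the final 50 seconds. Choose one that keeps them coming for twelve minutes without hypercontracture.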